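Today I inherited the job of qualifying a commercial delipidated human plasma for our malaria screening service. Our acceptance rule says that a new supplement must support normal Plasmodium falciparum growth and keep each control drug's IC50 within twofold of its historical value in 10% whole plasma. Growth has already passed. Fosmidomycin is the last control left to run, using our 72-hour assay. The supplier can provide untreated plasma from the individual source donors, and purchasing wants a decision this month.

A perfectly good product could fail this rule. Fosmidomycin stops isoprenoid synthesis, but the parasite can phosphorylate prenols from the medium and keep prenylating proteins. Whole plasma at just 10% offers enough protection, probably from geranylgeraniol, that I should expect about a threefold lower IC50 without its lipids. The growth test couldn't catch this because untreated parasites don't need salvage. Low protein binding is no reassurance either.

First, I need whole and delipidated portions from each donor. Comparing against our historical average would mix donor differences with the effect of processing.

Second, I'll make sure the extraction solvent has been dialyzed away and bring the delipidated medium to 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. That feeds the parasites without replacing prenols.

Third, I'll move the middle of that dilution series to one third of our usual IC50. I'll try four twofold steps in each direction and adjust until I see both plateaus.

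Fourth, I'll run the pairs together, calculate IC50(whole)/IC50(delipidated) for each donor, and exponentiate the mean log ratio.

Fifth, I'll add a 5 µM geranylgeraniol arm to verify salvage, leaving room for an IC50 rise of well over tenfold. That dose is sufficient for rescue, but much less may still protect.

Finally, I'll try to borrow a prenol kinase knockout. It may be around ten times more sensitive in plasma, so its dilutions must go much lower. It should show no rescue and little response to delipidation. If both lines shift alike, I'll suspect something else, such as leftover solvent.

If the controls behave, I'll propose a separate fosmidomycin acceptance range based on our measurements. Threefold is only a thinly supported planning figure, and I won't apply it to the other drugs. I also won't describe this product, or our lipid-rich albumin alternative, as salvage-free. Albumin carries geranylgeraniol, and incomplete extraction or erythrocytes may supply prenols in delipidated cultures.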